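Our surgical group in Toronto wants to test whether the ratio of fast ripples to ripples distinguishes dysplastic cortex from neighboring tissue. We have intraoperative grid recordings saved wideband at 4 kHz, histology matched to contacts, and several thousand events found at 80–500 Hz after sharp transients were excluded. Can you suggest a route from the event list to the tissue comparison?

The customary route splits detections at 250 Hz and calls everything slower a ripple, which lets gamma into your denominator. Brief oscillations below 80 Hz are spectrally broad enough to cross any filter edge, and transient rejection leaves them in. If their abundance differs between tissues, your ratio will differ too.

Above all, assign frequencies from the original signal and search below 80 Hz. Deal with your 60 Hz line noise first, since it lies where you need to look.

For each event, run a Stockwell transform on a one-second wideband excerpt and find the 60–500 Hz peak at the detection envelope's crest. Locate the valley between 40 Hz and that peak. While the envelope exceeds half height, require valley power under 0.8 of the peak, and peak power over 0.5 of the nearest hump below the valley. These values are lightly validated, so check them against reviewed examples.

Tabulate gamma (under 80 Hz), ripples and fast ripples per contact, noting double peaks. Form your ratio from the last two, compare tissues within patients, and report gamma alongside, as it may also track disease.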